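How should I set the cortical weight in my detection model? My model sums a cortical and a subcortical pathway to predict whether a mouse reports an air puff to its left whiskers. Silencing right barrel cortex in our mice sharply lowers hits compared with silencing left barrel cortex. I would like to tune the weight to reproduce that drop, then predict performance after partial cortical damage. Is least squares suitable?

That fit could greatly overweight cortex, whatever the loss function. Silencing opposite the puff can tilt answers toward "no", while same-side silencing tilts them toward "yes". Your weight would absorb both tilts.

Collect contralateral, ipsilateral and simultaneous bilateral trials with matched suppression, alongside laser-off trials, across puff strengths including zero. This pattern isn't found in every lab, so confirm that opposing false-alarm shifts cancel bilaterally. Then fit the weight to the bilateral loss of psychometric slope, and give one-sided effects a separate bias term.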